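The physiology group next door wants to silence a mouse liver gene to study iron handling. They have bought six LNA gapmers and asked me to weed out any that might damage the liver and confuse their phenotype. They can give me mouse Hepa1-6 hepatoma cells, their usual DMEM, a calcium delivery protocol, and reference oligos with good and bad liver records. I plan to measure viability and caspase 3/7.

My first move is to swap glucose for galactose during dosing. I will use glucose-free DMEM with 10% FBS, 10 mM galactose and 9 mM supplemental CaCl₂. A mouse line may expose mouse-specific off-targets, but it is still a hepatoma. In the usual DMEM, glycolysis could carry it through mitochondrial damage and make a harmful gapmer look acceptable. Galactose largely removes that escape.

The evidence with gapmers is sparse and comes from human cells, so I must check that it transfers. Untreated Hepa1-6 cells have to stay healthy in this medium, and the good and bad references have to give distinct responses. I will sample from day two to day five to find the widest gap.

Then I will titrate the six oligos to roughly 3 µM in galactose and matched glucose media. Blank-corrected signals will be expressed relative to oligo-free wells sharing their sugar and calcium. Using the references as benchmarks, I will advise against anything that increasingly kills cells or activates caspases with dose, even in galactose alone.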